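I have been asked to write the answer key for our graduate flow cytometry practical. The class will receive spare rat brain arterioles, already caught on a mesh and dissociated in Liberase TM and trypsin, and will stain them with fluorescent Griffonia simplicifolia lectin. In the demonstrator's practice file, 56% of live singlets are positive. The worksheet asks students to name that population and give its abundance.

My mouse brain habits say endothelium, but that would probably teach the class the wrong cell. In rat arterioles digested this way, the lectin binds vascular smooth muscle while CD31-positive endothelium stays dark, and 56% fits smooth muscle well. The key will read "presumptive vascular smooth muscle", with CD31 required for any endothelial count. Since the evidence is slim and varies by lab, I will first co-stain a spare tube with anti-CD31. I expect two separate populations. If they overlap substantially, I cannot name the cells from lectin alone.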